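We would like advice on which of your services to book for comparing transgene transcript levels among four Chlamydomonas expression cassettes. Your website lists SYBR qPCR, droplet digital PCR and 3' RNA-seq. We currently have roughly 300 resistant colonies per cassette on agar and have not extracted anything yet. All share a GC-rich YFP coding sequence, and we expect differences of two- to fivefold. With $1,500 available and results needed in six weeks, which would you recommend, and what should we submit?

We recommend SYBR qPCR, after you screen your colonies for YFP. It readily resolves two- to fivefold differences, and one YFP assay will serve all four cassettes. Droplet digital PCR is the fallback if transcripts prove too scarce, while 3' RNA-seq is worthwhile only if you also want genome-wide responses.

Resistant colonies are often mostly non-expressers, which can dilute pooled signal towards background and hide differences. This doesn't hold everywhere, so check about 160 random colonies per cassette in 96-well plates, subtracting the parent's fluorescence and normalising to chlorophyll.

If most express for every cassette, divide each set into three pools of about 100 colonies to average out insertion effects. Otherwise, retest each cassette's five brightest and keep them separate. This compares top expressers, so also report the fraction expressing and unselected pool fluorescence. Grow cultures side by side in TAP for two to three days and harvest at mid-log, at the same time of day. Keep the plates for follow-up.

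Please submit the 12 pools or 20 clones, plus your untransformed parent. Aim for at least 2 µg of DNase-treated RNA each, at 50 ng/µL or more, shipped on dry ice. Include the cassette sequences and note any introns.

Book technical triplicates for YFP and two reference genes, such as CBLP and RPL13, with no-RT controls and primer efficiency curves. The GC-rich template calls for a short amplicon and a thermostable reverse transcriptase. Adding YFP qPCR on genomic DNA from unselected pools will show whether the cassettes differ in how often they carry the gene.

This should be feasible within your budget and deadline if samples arrive within three weeks, but please confirm the quote and turnaround when booking.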